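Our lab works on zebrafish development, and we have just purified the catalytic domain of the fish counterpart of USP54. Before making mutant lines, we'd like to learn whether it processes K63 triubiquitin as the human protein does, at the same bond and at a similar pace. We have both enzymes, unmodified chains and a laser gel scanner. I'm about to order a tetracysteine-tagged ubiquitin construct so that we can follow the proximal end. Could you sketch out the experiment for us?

Change that order to a ubiquitin with a short, one-cysteine tail replacing the final glycine, and buy TAMRA–maleimide. The tetracysteine construct would commit you to a dye such as FlAsH, which impairs USP54. Your human benchmark would read low by an unknown amount. I don't know whether the fish protein is equally sensitive, and unequal sensitivity would look just like a species difference. Using more enzyme would merely bury the problem.

**Begin with your unmodified chains.** Try each protein at 300 nM against 3 µM triubiquitin, at room temperature in PBS containing 5 mM DTT. Adjust the enzyme concentrations from these Coomassie gels. They provide approximate speeds, though they leave the bond unidentified.

**Next, make the reporter.** Join 180 µM K63 diubiquitin to a tenfold excess of the new ubiquitin using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. Once the diubiquitin is used up, collect triubiquitin by cation exchange. Couple 1.1 equivalents of the dye in PBS with 1 mM TCEP, allowing an hour at room temperature. Add DTT to 5 mM, and clean up by dialysis followed by size exclusion.

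**Validate it for both species.** Run labeled and unmodified chains in matched reactions and compare the stained bands. A pass with the human enzyme does not clear the fish enzyme. Should either slow down, separate the possible causes using tailed chains without dye and unmodified chains plus free dye.

**Then make the comparison.** Withdraw aliquots across 1–60 minutes, sampling earlier if conversion is rapid. Image TAMRA on 4–12% Bis-Tris gels before Coomassie staining. Human USP54 should first release fluorescent monoubiquitin and leave unlabeled diubiquitin, which lingers. The same pattern from the fish enzyme supports a conserved proximal preference, while early fluorescent diubiquitin points to distal cutting. Fit each intact triubiquitin fraction to exp(−k_obs·t), and compare these apparent rates at equal enzyme concentrations.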